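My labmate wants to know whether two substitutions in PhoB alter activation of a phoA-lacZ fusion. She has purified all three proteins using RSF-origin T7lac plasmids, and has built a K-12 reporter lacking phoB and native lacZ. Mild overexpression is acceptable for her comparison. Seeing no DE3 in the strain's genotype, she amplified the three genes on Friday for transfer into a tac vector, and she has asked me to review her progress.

Subcloning is the customary move, but it assumes that these plasmids are silent or uncontrollable without T7 polymerase. They may well deliver IPTG-dependent PhoB above its native level. Before ligating, she should transform the originals and test 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. An anti-PhoB blot, with harvest density and total protein held constant, will show whether she can pick doses that equalize the variants. Each reporter assay then needs a dose-matched empty vector. The precedent is slim, so blank or unchanging bands would justify finishing the clones.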